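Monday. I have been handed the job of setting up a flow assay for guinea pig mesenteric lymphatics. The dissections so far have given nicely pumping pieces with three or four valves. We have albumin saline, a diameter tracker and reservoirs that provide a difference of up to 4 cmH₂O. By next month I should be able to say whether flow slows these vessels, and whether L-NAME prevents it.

If I simply mount these pieces, a flat response will tell me little. Healthy rat segments this long rarely slow at such gradients. Flow is Q = ΔP/(pipette resistance + vessel resistance), and shear is 32μQ/(πD³), with viscosity μ and internal diameter D. Extra length therefore costs shear, and probably nitric oxide release. That explanation is inferred, and I cannot assume guinea pigs behave like rats, so I need a pilot.

I will start with two-valve pieces, which usually respond in rats. After equilibration at 37°C, I will run inlet/outlet pressures of 3/3, 4/2 and 5/1 cmH₂O for two minutes each. I will also try long pieces with and without 1 mM luminal L-arginine, labelling supplemented responses as enhanced. If a long piece ignores flow but slows with 1–10 µM acetylcholine, and short pieces respond to flow, I will suspect inadequate shear.

Blockade needs its own arginine-free vessels, because arginine competes with L-NAME. I will record responsive short pieces before and after 20–30 minutes of 100 µM L-NAME in the bath.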